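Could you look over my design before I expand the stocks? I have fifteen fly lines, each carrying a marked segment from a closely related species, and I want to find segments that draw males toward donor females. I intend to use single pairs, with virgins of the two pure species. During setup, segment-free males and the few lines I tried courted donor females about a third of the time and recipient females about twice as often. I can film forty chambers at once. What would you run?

Go ahead with the two pure species. That design fails when males reject donor females so completely that a segment can change preference without producing any courtship. In that case you would substitute a less strongly rejected target, such as F1 females. Your males already court donor females about a third of the time, which leaves room to see a change, so breeding hybrid females would be unnecessary work.

1. Collect virgin males and females, and keep their ages and rearing conditions consistent across lines.

2. Randomly assign half of each line's males to donor females and half to recipient females, using each fly once. Allow roughly 80 males per target per line to detect a within-line gap of 25 to 30 percentage points. Subtler effects need more.

3. Mix lines and female types within each filming session, so that a bad morning does not fall on one line.

4. Film for 30 minutes, and count a male as courting if he courts in at least three of those minutes. Hide line identities from the scorer.

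5. For each line, calculate the fraction courting donor females minus the fraction courting recipient females. Test the counts with Fisher's exact test, and apply Holm correction across the fifteen lines. A significant positive difference indicates reversed preference.

6. Read each difference against those of the other lines. Markers or segments can lower courtship generally, so a drop relative to segment-free males does not establish changed preference. A line that merely loses its significant bias toward recipient females is not thereby a hit either.

7. Retest promising lines with fresh males. If you know the donor pheromone, also compare recipient females perfumed with it against females given solvent alone.

Report the remaining segments as having no detected effect, since small effects could have escaped the screen.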